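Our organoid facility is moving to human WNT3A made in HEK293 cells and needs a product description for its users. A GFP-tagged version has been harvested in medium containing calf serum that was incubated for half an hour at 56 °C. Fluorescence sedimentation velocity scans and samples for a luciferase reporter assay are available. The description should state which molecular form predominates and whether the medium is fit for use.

We will not assume that afamin-bound protein predominates, because heating serum impairs formation of that complex. We predict a diminished 7 S peak and mainly larger assemblies. This expectation comes largely from mouse Wnt3a, so we will test it by conditioning new media with one serum lot left unheated, heated, or heated and given purified afamin. Background-corrected c(s) areas will determine the predominant form.

Large assemblies may hold half the signal even without heating, and they appear functional. Fitness will therefore be judged by reporter activity per background-subtracted GFP signal.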